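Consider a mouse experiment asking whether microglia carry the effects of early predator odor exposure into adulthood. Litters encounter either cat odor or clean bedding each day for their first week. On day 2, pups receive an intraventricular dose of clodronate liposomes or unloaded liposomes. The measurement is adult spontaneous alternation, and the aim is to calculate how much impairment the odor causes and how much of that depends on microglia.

Measure the exposed-minus-unexposed difference, D, in uninjected and saline-injected mice as well. To see why, let S be odor's own effect, P its interaction with anesthesia and injection, and L its further interaction with liposomes, which microglia engulf. Then:

D(uninjected) = S

D(saline) = S + P

D(unloaded) = S + P + L

Clodronate could abolish all three terms, so complete prevention is possible even when S is zero. Subtracting successive lines isolates P and L. Estimate both within each sex, with confidence intervals, because they remain hypothetical and rest on sparse rat evidence. If both are near zero and clodronate shrinks D, microglia are implicated in odor's own effect.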